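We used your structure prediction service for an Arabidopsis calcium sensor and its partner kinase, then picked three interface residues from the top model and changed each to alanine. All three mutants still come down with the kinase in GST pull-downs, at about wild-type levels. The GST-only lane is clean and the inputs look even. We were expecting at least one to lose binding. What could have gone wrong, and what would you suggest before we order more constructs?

Most likely nothing went wrong technically. Single alanines often weaken an interface only modestly, and a pull-down with micromolar bait can hide even a tenfold or hundredfold loss of affinity if the starting interaction is tight. Your results neither confirm nor rule out the model.

Test that first with the constructs you have. Cut the bait about tenfold, run a threefold dilution series of the soluble partner from roughly 1 micromolar to low nanomolar, and quantify binding beside wild type. Compare washes at 150 and 300 mM salt, and try 1 mM calcium against 2 mM EGTA, since calcium may change the affinity. If the mutants fall away sooner, those residues contribute. Biolayer interferometry or ITC would give you numbers, ideally with the GST removed because its dimerisation can strengthen apparent binding.

The next possibility is that the top model has the wrong interface, or that your residues sit on its rim. Check whether independent models agree, whether the predicted aligned error between chains is low, and whether those side chains are buried and conserved. If this is a CBL and CIPK pair, compare it with the SOS3–SOS2 and CBL2–CIPK14 crystal structures. The kinase's NAF/FISL motif should lie in the sensor's hydrophobic groove, and I would distrust a model that puts it elsewhere.

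Less likely, a second site or a sticky, partly aggregated protein is maintaining binding, which a clean GST lane doesn't exclude. Spin the proteins hard beforehand, include 0.1% Triton X-100, and try an unrelated protein in place of each partner.

I would then order a small, more disruptive set: two substitutions of buried hydrophobic residues to aspartate or arginine, the combined triple alanine, and a deletion of the predicted binding segment, such as the NAF motif. Check folding by thermal shift or gel filtration. If even the deletion binds normally, map the interaction with truncations before designing more point mutants.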